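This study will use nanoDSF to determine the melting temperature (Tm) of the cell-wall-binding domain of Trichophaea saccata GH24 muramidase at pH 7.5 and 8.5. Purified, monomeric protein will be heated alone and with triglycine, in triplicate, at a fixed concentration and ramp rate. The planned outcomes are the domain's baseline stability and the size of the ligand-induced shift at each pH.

Every condition will be run both untreated and with protein, buffer and triglycine separately Chelex-treated (equilibrated resin, 50 mg/mL, one hour, pH and concentration rechecked). Treatment lowers this domain's Tm, probably by stripping adventitious metal, and untreated melts alone conceal that dependence. Where Tm(untreated) − Tm(treated) exceeds replicate scatter, we will test untreated protein with 1 mM pH-matched EDTA and treated protein with one zinc equivalent. Given a comparable fall with EDTA and recovery with zinc, both outcomes will be calculated from treated samples, and untreated values will be labeled "as purified".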